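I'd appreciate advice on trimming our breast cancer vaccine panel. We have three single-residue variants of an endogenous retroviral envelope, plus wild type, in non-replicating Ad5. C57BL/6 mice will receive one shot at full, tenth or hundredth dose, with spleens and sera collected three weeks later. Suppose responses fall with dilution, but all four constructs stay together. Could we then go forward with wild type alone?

Responses to these vectors arise from transduced cells making antigen amid the innate stimulation that adenovirus provides. Dilution mainly lowers the number of such cells, leaving each one's output much the same. That output, or the stimulation, might conceal a mutation's benefit.

Whatever the cause, a variant that tracks wild type through an adenoviral dose series in mice can give stronger cellular and antibody responses as mRNA. This is established for a HERV-K envelope mutant in Ad19a, so your Ad5 result would leave all three variants undecided.

Your dilutions would already have dealt with a dose ceiling, so go straight to mRNA in lipid nanoparticles. Use four groups of about ten mice. Prime and boost with 1.5 µg intramuscularly, giving 50 µL per hind leg. Assay sera by ELISA, and score IFN-γ/TNF-α double-positive splenic T cells following a 5-hour peptide incubation. Plan for lower signals than with Ad5.

Hold on to all three variants, and trim the panel by how they compare with wild-type mRNA.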